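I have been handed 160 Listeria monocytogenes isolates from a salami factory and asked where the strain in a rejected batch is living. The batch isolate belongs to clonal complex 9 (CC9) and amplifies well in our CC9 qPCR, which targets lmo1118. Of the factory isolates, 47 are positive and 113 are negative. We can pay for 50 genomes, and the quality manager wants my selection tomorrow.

A shortlist drawn only from positives could miss the source. Near-identical members of one clone can differ in carrying lmo1118, so the batch isolate's result cannot vouch for its relatives. I will drop a negative only when it clearly belongs elsewhere. That means testing for the factory's other complexes, commonest first, with each cycle threshold cutoff just above our own true positives, checked against known negatives at similar DNA concentrations. Intermediate signals stay unassigned. I will confirm the species of unassigned isolates, sequence them alongside selected positives, and judge matches by genome-wide distance.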